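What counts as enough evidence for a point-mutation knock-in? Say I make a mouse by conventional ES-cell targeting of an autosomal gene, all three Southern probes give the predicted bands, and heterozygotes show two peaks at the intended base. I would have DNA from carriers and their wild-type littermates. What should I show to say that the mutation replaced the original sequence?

Most people would add another probe or sequence the junctions. Those still examine local structure, and they can look perfect when a duplication of tens of kilobases has preserved a normal copy alongside the mutant. Your two peaks would appear in either case.

What you need is a count, taken from the final mice. Set up quantitative or digital PCR for the mutated exon so that both versions are detected, and normalize to a locus on a different autosome. Divide the normalized carrier value by the normalized littermate value, then double it. You can also revisit your blot: with equal loading, a clean carrier's normal band is half as intense as wild type, whereas a retained copy leaves it at full intensity.

If you later have a known homozygote, purely mutant sequence from primers that amplify both versions is sufficient proof too.

For now, claim replacement if the count is two. If it is three and stays three with newly prepared DNA, characterize the allele or use a different clone.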